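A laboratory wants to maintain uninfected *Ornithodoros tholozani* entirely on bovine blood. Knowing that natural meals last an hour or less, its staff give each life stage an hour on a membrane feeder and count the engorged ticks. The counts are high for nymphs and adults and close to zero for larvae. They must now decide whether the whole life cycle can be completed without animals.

**What would a quick reading of these counts get wrong?**

It would conclude that larvae require a living host. The counts show only that they do not readily feed through a membrane, probably because they are too small to attach. They can survive and engorge when placed in the blood itself.

**How should the staff feed them?**

They should immerse five larvae, aged 14–32 days, in 100 µL of heparinized bovine blood in a 1.5 mL conical tube, overnight at 35°C. The blood should be PCR-negative for *Borrelia* and no more than a week old. After three washes in phosphate-buffered saline and drying on tissue, each engorged larva is housed alone in a ventilated tube, in darkness at 25°C and 80% relative humidity. Unfed larvae are retried the following week.

**How will they know that it works?**

They should run a few tubes, scoring engorgement and deaths among all exposed larvae and moulting among the engorged. They should also record the immersion time, whose optimum is unknown. The appearance of first-stage nymphs justifies larger batches.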